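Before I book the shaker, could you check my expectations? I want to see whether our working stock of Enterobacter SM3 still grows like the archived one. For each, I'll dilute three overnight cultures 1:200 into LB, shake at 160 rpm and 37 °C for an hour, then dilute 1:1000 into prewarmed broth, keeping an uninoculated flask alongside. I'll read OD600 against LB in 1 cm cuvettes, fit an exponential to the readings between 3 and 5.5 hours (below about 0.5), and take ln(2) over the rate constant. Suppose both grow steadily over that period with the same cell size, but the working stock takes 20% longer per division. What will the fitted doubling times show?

I'd expect the working stock's fitted doubling time to be 20% longer, since OD tracks cell number when cell size is the same. Could a different lag or overnight density distort that? Those change how many cells are present at three hours, but with both cultures growing steadily through your window, they only shift the intercept and leave the rate constant alone. Staying below about 0.5 also keeps OD close to proportional to biomass.

So the expectation holds. The working stock's rate constant will be about 0.83 times the archive's, and its doubling time 1.2 times as long, for example 30 minutes against 25. Go ahead and book the shaker.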